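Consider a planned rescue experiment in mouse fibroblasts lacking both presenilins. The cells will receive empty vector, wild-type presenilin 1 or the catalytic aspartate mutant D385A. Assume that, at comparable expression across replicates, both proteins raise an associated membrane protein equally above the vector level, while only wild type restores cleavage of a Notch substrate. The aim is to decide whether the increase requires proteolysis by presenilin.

Most people would begin by comparing the mutant with wild type and reading an equal increase as evidence that cleavage is unnecessary. Here that reading is correct.

**Question 1. How should the comparison be made?**

Measure the target band within the blot's linear range and normalize it to a loading control. Divide each value by the vector value from the same experiment, then compare the increases across independent replicates. Check that presenilin expression is comparable, remembering that wild type is largely converted into fragments while D385A remains full length. Confirm on the Notch blot that the mutant gives no cleavage above the vector background. Finally, consider whether native enzyme could supply the missing activity. These fibroblasts have neither presenilin, so it cannot.

**Question 2. When would an aspartate mutant be insufficient?**

It would be insufficient if it lost the effect and that loss were offered as proof of proteolysis. Such a mutation can disrupt binding as well as catalysis. In SPPL2c, aspartate mutants bind Frey poorly and do not raise its level, although a cleavage-inactive PAL-motif mutant does. Something comparable is conceivable for presenilin, so a failure of D385A to raise the target would call for a second mutant, verified as inactive, with both aspartates preserved.

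**Question 3. Does this experiment need that second mutant, and what should be reported?**

It does not, because D385A retains the whole effect. Whatever else the substitution may have changed, it has removed cleavage and left enough function to raise the target. There is no lost effect to apportion between binding and catalysis. Keep the three conditions and, with the assumed outcome, report that presenilin 1 increases the target's abundance in these cells without requiring its proteolytic activity.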